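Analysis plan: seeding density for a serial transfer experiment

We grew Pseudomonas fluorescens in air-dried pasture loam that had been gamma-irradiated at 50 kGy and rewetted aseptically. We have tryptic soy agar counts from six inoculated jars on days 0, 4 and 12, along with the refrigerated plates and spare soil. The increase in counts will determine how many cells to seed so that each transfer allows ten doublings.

Before choosing a density, we will establish whose colonies were counted. Even 50 kGy can leave survivors such as Deinococcus in dry soil, and their regrowth would inflate the apparent doublings. We will incubate rewetted spare soil uninoculated, plate it through day 12 and keep those plates at least a week. We will also identify each stored colony type by strain-specific PCR, multiplying totals by the confirmed fraction. If survivors appear, we will autoclave the soil, retest it and remeasure growth, because competition may also have lowered the plateau.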